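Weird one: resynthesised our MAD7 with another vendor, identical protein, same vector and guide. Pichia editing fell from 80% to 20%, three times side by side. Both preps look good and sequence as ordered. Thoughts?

My bet is codon optimisation. Vendors encode the same protein differently, and with MAD7 in Pichia, even two human-optimised versions can differ this much. The new version may express poorly through codon choice, RNA structure near the start, or an AT-rich stretch that terminates transcription early. If transformant numbers also fell, it might instead be making enough nuclease to be toxic.

Align the two DNA sequences, confirming that the bases just before the start codon and the nuclear localisation signal also match. If they do, compare protein by western blot, if tagged, and RNA by RT-qPCR near both ends, using primers that suit both versions. Less RNA at the far end suggests truncation, while normal RNA with little protein points to translation.

The quickest fix is to reuse or reorder the original DNA sequence, localisation signal included, with vendor optimisation switched off. If you need the new version, try swapping in the first 50 or so original codons, then whole halves.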